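How much can one fluorescent signal vouch for? In a recently injured mouse heart, a reporter for the activation protein αSMA is usually right about the fibroblasts it lights up. Yet it leaves most activated cells dark, probably because it appears later than the protein.

In cultures given three or more plasmids together, a cell displaying one plasmid's marker often fails to express the full set. The cause is unknown. In each case, two events expected to coincide often don't, and coverage is overestimated.

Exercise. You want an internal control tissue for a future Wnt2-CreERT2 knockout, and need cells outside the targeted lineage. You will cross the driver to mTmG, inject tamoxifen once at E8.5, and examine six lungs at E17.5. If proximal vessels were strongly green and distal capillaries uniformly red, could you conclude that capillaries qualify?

Solution. The inference uses one event as proof of another, so every cell in which they disagree gets misclassified. A red capillary may belong to the lineage, as a dark fibroblast may be activated. And just as one plasmid cannot speak for its companions, one recombination target cannot speak for another. Your "control" might contain mutant cells.

Capillaries do not qualify, since E8.5 Wnt2-positive progenitors do produce them. Even reporters sharing the Rosa26 locus can differ more than tenfold after this pulse, for unknown reasons, with dim R26R-EYFP revealing descendants that mTmG misses. Write only that labeling was undetected. Before excluding any compartment, cross driver heterozygotes to EYFP/mTmG mice and compare siblings from several litters. Amplify with anti-GFP, identify capillaries as endomucin-positive and VWF-negative, and treat even the EYFP counts as minimum contributions.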